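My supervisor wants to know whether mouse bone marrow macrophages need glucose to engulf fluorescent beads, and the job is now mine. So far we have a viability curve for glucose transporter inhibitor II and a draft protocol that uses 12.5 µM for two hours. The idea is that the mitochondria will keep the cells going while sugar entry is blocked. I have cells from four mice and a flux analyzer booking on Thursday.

The draft assumes the drug leaves respiration alone. In activated human CD4+ T cells, this compound lowers oxygen consumption before fully blocking glycolysis. WZB117 is worse there, lowering it from 1 µM while needing around 100 µM for full blockade. Reports are inconsistent and macrophages may differ, so I need my own curves before blaming poor engulfment on glucose.

On Thursday I'll take baselines with glutamine but no glucose, then give vehicle or 1, 5, 12.5, 25, 50 and 100 µM for 25 minutes. Respiration lost in that window can't be due to blocked sugar entry. Next comes 1 g/L glucose, followed by 4.5 g/L 2-deoxyglucose to verify that acidification is glycolytic.

Retained respiration is the pre-glucose oxygen rate over baseline, normalized to vehicle. Glycolytic inhibition is one minus the drug-to-vehicle ratio of acidification rises. I want strong inhibition with vehicle-like respiration and survival across mice, confirmed after two hours in bead assay medium.

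There may be no such concentration. If so, I'll substitute galactose for glucose and measure engulfment that way.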